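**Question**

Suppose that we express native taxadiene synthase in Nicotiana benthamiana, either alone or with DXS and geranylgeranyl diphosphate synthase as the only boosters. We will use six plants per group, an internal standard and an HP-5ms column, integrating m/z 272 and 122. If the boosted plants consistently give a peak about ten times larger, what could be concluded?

**Model answer**

A growing signal at an expected position can mislead if the treatment creates something else that travels there. Salt does this on DNA gels, by folding intact strands so that they run like cleaved ones.

For taxadiene, the known culprit is HMG-CoA reductase, especially its truncated form. It raises a nearly coeluting host compound sharing m/z 272, 257, 122 and 107, which is exposed by ions 218, 203, 175 and 147 and by expressing the reductase without the synthase.

Neither group receives that enzyme. These two boosters feed the plastid pathway on which the synthase draws, and are known to give a real increase of about this size. Normalise to the internal standard, compare the groups as usual, and conclude that taxadiene rose about tenfold.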